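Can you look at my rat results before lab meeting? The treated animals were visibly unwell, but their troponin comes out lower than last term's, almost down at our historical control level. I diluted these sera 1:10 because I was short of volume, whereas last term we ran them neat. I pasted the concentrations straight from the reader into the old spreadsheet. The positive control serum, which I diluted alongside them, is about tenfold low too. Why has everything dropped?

It looks as though the 1:10 dilution hasn't been corrected for. The reader reports the concentration in the well unless you give it a dilution factor, and your old spreadsheet was set up for neat serum. The positive control being tenfold low after the same dilution is just what that would produce. I haven't seen the numbers, but you probably need only a recalculation.

Check that neither the reader template nor the spreadsheet already applies a factor, then multiply the diluted sera and positive control by ten. Leave the standards and anything run neat alone. If the positive control lands in its usual range and the curve looks like last term's, you have your explanation, and the treated rats should sit well above historical controls.

Before making the slide, look at the uncorrected readings against the assay's lower limit of quantification. Dilution may have pushed some below it, especially the untreated animals, and multiplying those only magnifies noise. Report them as below the limit, which in serum terms is now ten times higher. Use this term's controls for the main comparison, and treat the comparison with last term as approximate, since diluted and neat serum don't always agree exactly.

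If the factor turns out to have been applied already, check the units and standard concentrations entered in the software, then how the standard was reconstituted, because an overly strong standard makes everything read low. If those are right, run a fresh positive control aliquot neat, at 1:2 and at 1:10 in the kit's sample diluent. A normal neat value with low corrected dilutions points to the diluent or pipetting, while low values throughout point to the standard, kit or stored control.

For lab meeting, show the corrected values with the positive control beside them and state that the sera were run at 1:10. Add a dilution factor column to the spreadsheet now so the next run can't catch you out.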